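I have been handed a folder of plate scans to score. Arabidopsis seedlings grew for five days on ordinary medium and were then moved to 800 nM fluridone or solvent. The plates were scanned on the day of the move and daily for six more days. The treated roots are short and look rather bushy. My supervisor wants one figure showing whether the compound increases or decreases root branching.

I should count laterals separately on the root that existed at transfer and the root made afterwards, because fluridone pushes them in opposite directions. The older part gains laterals, apparently through a brief auxin rise, while the newer part makes far fewer.

My first instinct was to blame the bushiness on short roots and use totals, but the gain and loss could cancel. Scoring only new growth would miss the gain altogether.

So I will copy each tip position from the first scan onto the later ones. For every day, I will record emerged laterals and root length on either side, comparing each zone with its solvent counterpart. A higher count above that point cannot come from a smaller denominator.

The figure will feature day three or four, once the daily series confirms that timing. Day six alone would blend early auxin excess with later carotenoid deficiency. If I add overall density, I will divide emerged laterals by the distance from the root–shoot junction to the youngest emerged lateral.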